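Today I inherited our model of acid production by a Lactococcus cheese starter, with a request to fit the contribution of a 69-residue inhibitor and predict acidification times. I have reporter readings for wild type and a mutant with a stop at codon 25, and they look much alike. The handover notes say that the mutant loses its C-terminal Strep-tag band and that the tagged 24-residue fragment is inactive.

My fit needs a true zero, and this mutant may not supply one. Its peptide escapes the blot and could be fully active until tagged, so I might wrongly fit no contribution. The evidence for that possibility is narrow, but I can test it.

I will request parallel, normalized readings for wild type, the exact untagged mutant, an empty control and a null making no peptide. If (null − mutant)/(null − wild type) approaches or exceeds one, the mutant still inhibits. Either way, I will take my baseline from the null.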